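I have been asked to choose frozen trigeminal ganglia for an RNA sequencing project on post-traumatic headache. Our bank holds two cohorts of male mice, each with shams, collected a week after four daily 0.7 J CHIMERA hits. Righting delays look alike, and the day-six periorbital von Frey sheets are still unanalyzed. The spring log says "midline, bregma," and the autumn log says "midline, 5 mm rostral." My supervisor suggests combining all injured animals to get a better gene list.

The 5 mm between those log entries could decide what I end up sequencing. Bregma hits should sensitize the face, whereas rostral hits may leave thresholds and ganglion Egr1 close to sham. Similar righting only tells me that both cohorts lost consciousness for similar periods. If half my injured samples lack a response, pooling roughly halves the average signal.

First I will look for ink-mark records to verify placement. Then I will fit threshold = cohort's sham mean + site effect, and put a confidence interval on the difference between the two effects. I will also check ganglion Egr1 by qPCR and score any day-five grimace videos. Brain glial markers cannot qualify samples, since either site can raise them.

If spring shows the phenotype, I will sequence it against its own shams and keep autumn separate. I cannot label autumn pain-free from one threshold test. The evidence on placement is slim, and season is confounded with site here, so attributing differences to placement would require concurrent groups.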